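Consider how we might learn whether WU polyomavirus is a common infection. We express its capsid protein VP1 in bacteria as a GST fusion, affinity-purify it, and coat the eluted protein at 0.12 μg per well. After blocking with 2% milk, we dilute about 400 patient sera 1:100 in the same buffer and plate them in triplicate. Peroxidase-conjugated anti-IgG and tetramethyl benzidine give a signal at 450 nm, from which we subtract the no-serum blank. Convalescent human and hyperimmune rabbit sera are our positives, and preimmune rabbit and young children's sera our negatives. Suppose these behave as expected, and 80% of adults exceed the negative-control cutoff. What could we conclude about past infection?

The signal reports IgG bound to anything in the well, which includes VP1, its GST partner and traces of bacterial protein. A no-serum blank removes none of that serum-dependent binding, and young children may have lower background than adults. The first question is therefore whether antibodies to GST or E. coli could account for the positives. To overturn the conclusion, they would have to carry most adults over the cutoff. The usual GST tag comes from a schistosome, and appreciable reactivity is uncommon in unexposed populations. Antibodies to E. coli are widespread, but contaminants should make up only a small part of a 0.12 μg affinity-purified coat. These effects could add some borderline positives, but are unlikely to produce 80%.

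The second question is cross-reaction with other common polyomaviruses. BK and JC have VP1 sequences distant from that of WU, making them poor explanations. KI is closer, but human antibodies to VP1 largely recognise its variable surface loops and tend to be virus-specific. Some shared reactivity is possible, although it would have to dominate the response to make a rare infection look this common.

The reasonable conclusion is that WU infection is common, with roughly four in five of these adults showing evidence of past infection. The exact figure depends on the cutoff, on antibody persistence and on how well these patients represent the population, and it says nothing about when infection occurred or whether it caused disease. Testing a subset on GST-only wells, and showing that soluble WU VP1 blocks the signal while GST and KI VP1 do not, would refine the estimate and would probably leave the conclusion intact.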